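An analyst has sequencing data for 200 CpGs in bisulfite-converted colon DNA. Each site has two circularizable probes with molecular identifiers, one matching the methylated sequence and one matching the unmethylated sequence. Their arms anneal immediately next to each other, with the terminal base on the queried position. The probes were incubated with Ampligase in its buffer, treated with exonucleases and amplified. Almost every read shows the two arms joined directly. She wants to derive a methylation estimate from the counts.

Begin with what creates a read. Suppose a site has N accessible molecules, of which a fraction m are methylated. If matching probes ligate and are recovered with efficiencies a and b, the expected counts of distinct identifiers are M = aNm and U = bN(1 − m). Eliminating N gives m = M/(M + rU), where r = a/b. Equal efficiencies give the familiar M/(M + U).

Directly joined arms signal failure when Stoffel fragment and Ampligase are meant to fill a gap in converted DNA. In that setting, more dNTP can mean fewer inserts, which favors trying 5–50 nM for 16 hours near 50 °C. Outcomes are mixed across labs, so such assays need their own sequenced titration.

Here the arms abut, and capture uses no polymerase. Joined arms are therefore the intended product, and there is no fill to tune. The analyst should keep those reads, collapse them by identifier and apply the usual ratio. She can estimate r as M/U in a half-methylated standard, and check ligation specificity with fully methylated and unmethylated controls.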